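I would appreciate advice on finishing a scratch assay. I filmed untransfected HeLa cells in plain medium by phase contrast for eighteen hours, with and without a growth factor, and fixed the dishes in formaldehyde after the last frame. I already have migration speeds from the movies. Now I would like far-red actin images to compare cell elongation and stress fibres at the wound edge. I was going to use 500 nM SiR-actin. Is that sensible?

Yes, go ahead. The concern with SiR-actin arises when living cells sit in it. It stabilises their filaments, and HeLa cells can develop blebs and aggregates, especially quickly if verapamil is present. Your cells migrated in plain medium and were then fixed, so neither their speeds nor their final shapes can have been affected. You gain nothing by buying the gentler live-cell probe, SiR-XActin, which is dimmer in fixed samples and washes out.

Rinse the dishes with PBS and permeabilise for five minutes in 0.1% Triton X-100. Rinse again, apply your 500 nM SiR-actin for about an hour away from light, and wash with PBS. The label will stay bound, and you need no verapamil.

Image evenly spaced positions along each wound with identical, unsaturated settings. Outline the edge cells, fit an ellipse to each, and take the long axis divided by the short axis as elongation. Score stress fibres without knowing the treatment, average within each dish, and compare the groups across independent experiments.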